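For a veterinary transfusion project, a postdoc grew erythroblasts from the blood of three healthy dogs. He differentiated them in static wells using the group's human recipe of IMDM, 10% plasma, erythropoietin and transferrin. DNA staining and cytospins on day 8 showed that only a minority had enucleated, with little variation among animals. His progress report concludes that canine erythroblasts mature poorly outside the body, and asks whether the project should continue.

The report blames the species without having varied the basal medium. For human erythroblasts, IMDM can cut day 8 enucleation to about half of what human plasma-like medium (HPLM) supports, and it yields fewer cells. Its composition is far from that of blood, and a tenth part of plasma does not overcome the disadvantage. Three dogs could therefore agree because they faced the same constraint.

He should divide each animal's cells between IMDM and HPLM, seeded equally and refreshed on days 3 and 6. A reasonable starting mixture for both is the one sufficient for human cells in HPLM: 3 U/mL erythropoietin, 500 µg/mL holo-transferrin and 2% serum, chiefly for cholesterol. Because canine timing may differ, he should sample on several days and compare viable count × enucleated fraction ÷ cells plated, excluding free nuclei.

HPLM is modeled on human blood and its value for dogs is unestablished, so this check should precede any decision to stop. Meanwhile, the report should claim only low enucleation in IMDM at day 8.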